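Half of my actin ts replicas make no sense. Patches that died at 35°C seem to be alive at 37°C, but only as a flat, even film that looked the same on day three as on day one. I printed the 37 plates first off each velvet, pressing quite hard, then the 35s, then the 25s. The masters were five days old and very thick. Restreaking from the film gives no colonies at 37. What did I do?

You most likely transferred too many cells. The first hard print from a thick master leaves a visible film even if nothing grows. Since it never thickened and won't restreak at 37°C, score it as no growth, in agreement with your lighter 35°C prints.

Next time:

1. Make thin masters and grow them for one or two days at 25°C.
2. Press lightly, and take off the excess with a spare plate first.
3. Print onto prewarmed 37 and 35°C plates, keeping 25°C last to prove that cells transferred.
4. Include wild type, and photograph just after printing so you can score real growth.

If any remain ambiguous, replica the warm plate onto a fresh one after a day, or spot tenfold dilutions at all three temperatures.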